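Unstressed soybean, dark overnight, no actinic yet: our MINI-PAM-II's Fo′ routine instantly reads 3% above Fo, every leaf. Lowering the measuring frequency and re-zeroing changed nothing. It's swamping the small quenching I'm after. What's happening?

Most likely the built-in far-red is slightly brightening the measuring light, inflating Fo′. Toggle far-red on an inert fluorescence standard at your usual settings, using a non-fluorescent blank to exclude an offset. If the signal rises, divide every reading taken under far-red by the on/off ratio.

Otherwise, watch a fresh dark-adapted leaf with far-red alone, then with a saturating pulse alone. If the pulse leaves a tail, lengthen the far-red period. If far-red raises the signal, it may be exciting PSII slightly, so reduce its intensity.

Should it persist, use each leaf's dark reading from the same routine as your baseline, and run controls without actinic light. The bias may change after illumination, so confirm small quenching by regressing Fm/F′ − 1 on Fm/Fm′ − 1, reading F′ just before each pulse with centres reopened and far-red off. With PSI fluorescence subtracted, the slope estimates the ratio of open to closed NPQ from nearly simultaneous readings.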